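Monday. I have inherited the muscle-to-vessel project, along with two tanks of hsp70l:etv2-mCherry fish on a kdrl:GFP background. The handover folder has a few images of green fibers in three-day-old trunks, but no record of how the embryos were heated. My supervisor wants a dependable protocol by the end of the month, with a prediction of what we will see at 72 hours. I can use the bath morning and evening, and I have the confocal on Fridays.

I should build the protocol around one shock, 30 minutes at 38.5°C, at 24 hours postfertilization. My prediction is robust ectopic GFP from that, some also from two shocks, and essentially none from four given 12 hours apart.

Using the bath twice daily is tempting because Etv2 activates kdrl directly. But the embryo normally uses this factor briefly and then turns it down. Forcing it back on repeatedly can wipe out the very signal I want, and can harm the existing vessels too.

First, I will run the comparison that settles the protocol. Siblings get shocks at 24 hours only, at 24 and 36, or at 24, 36, 48 and 60, and all are imaged at 72. Each group needs equally heated noncarriers so that I can separate the effects of heat from those of Etv2.

Second, I will move a single shock between 20 and 36 hours. I expect muscle to respond from about 22 to 30.

Third, I will follow mCherry and GFP hourly. Red should peak near three hours and fade near eight, as green appears. The transcript lingers longer, so a dark red channel would not mean that another shock is harmless.

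Fourth, I will log intersomitic vessel brightness and cardiac edema beside every fiber count. Even one pulse may kill sprouts. If cells fade, I will track them, stain for apoptosis and look again after another day, without assuming that they need topping up.

Fifth, I need a muscle lineage label and a circulating dye before claiming conversion. I should plan on roughly a quarter of fibers lighting up and only a few in a hundred carrying flow.

The mechanism of the loss is unresolved, and the evidence is qualitative and limited to body-wide expression. If we move to a muscle-specific driver, I will retest. For cultured human cells, I would add several days of continuous induction, with and without withdrawal, because they can convert while ETV2 stays on.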